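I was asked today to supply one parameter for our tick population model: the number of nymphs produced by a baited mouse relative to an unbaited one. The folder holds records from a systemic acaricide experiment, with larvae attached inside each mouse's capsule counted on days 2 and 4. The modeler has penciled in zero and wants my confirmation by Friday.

These counts arise when someone peers into a capsule, missing many feeders and including dead larvae. Newly visible ticks replace departed ones, so subtracting counts tends to flatter the bait. I cannot confirm zero, even provisionally.

I need equally infested mice, caged singly over water, with replete larvae collected twice daily until feeding ends and held about eight weeks to molt. My parameter is mean nymphs per treated mouse divided by mean nymphs per control. I'll supply individual yields too, because one underdosed mouse could produce every nymph, and label the ratio a laboratory estimate.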